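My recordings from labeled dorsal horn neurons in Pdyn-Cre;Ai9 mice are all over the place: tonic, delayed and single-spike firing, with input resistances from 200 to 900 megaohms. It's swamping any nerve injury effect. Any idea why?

You're most likely pooling several cell types. Dorsal horn Pdyn neurons include inhibitory cells, largely coexpressing galanin, and a separate excitatory population. Ai9 adds further variety by permanently labeling cells that expressed Pdyn only during development. Tonic firing is more typical of inhibitory neurons, while delayed firing is more typical of excitatory ones, so your spread is plausible even with perfect recordings.

The quickest check is to stain spare sections for Pax2, which marks inhibitory neurons, and run RNAscope for Pdyn, Slc32a1 and Slc17a6 alongside tdTomato. That separates transmitter diversity from historical expression. Also plot your existing cells by depth and mediolateral position, since excitatory dynorphin cells are concentrated medially in the lumbar region serving glabrous skin.

Recording conditions could add to it. Delayed firing depends on A-type potassium current, which inactivates at depolarized potentials, so test each cell with one-second steps from both about -60 and -80 mV. Keep temperature and time after break-in consistent, and require series resistance below about 25 megaohms with under 20% drift. If the single-spike, low-resistance cells also have depolarized resting potentials and small spikes, suspect damage. Otherwise, keep them.

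You may also be mixing injured and spared territories. After a transection injury, the gap in IB4 staining helps show which cells lay among injured afferent terminals.

For the next batch, stick to one segment and zone in laminae I and II, include 0.2% biocytin, and classify cells afterward by Pax2. Withdraw the pipette slowly so the nucleus stays behind. If many labeled cells lack Pdyn, inject a Cre-dependent EGFP AAV intraspinally in adults about three weeks before injury. That still labels both transmitter classes, so for inhibitory cells alone, add Vgat-Flp and use a Cre- and Flp-dependent virus.

Avoid defining groups by firing pattern, because injury may change it. Compare within molecular class, account for mouse in the analysis, and use your current variance to size the next cohort.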